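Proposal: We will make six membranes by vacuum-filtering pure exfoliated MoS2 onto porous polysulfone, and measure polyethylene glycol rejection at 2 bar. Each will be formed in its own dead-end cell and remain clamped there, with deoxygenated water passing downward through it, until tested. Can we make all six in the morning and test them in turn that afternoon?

Review: Oxidation during the wait is the obvious objection, but a few hours in deoxygenated water give it little opportunity.

A fresh deposit waiting under liquid also calls for thought, since a poorly held layer can drift off and leave you testing what lies beneath. Hydrogel microneedle patches under a loose weight can similarly lift out of skin beneath a liquid reservoir, making a drug seem unable to cross. MoS2 coatings built by alternate dipping with a polycation can peel in storage water, which is why they get ten minutes at 60 °C first.

Your films, however, are filtered deposits, clamped in place and pressed onto their supports by the flow. They also contain no spacer, so drying would restack the sheets irreversibly. Keeping them wet is correct. Make all six in the morning, leave them in their cells, and measure each at steady state as scheduled.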